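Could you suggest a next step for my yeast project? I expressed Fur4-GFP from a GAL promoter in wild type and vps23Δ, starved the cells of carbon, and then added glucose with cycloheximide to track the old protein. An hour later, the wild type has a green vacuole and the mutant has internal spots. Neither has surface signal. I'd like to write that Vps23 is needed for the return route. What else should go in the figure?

The figure needs a drug-free arm before it can support that claim. Cycloheximide keeps Fur4 inside even in vps37Δ, an ESCRT mutant that otherwise sends it back efficiently. Your spots could therefore reflect the treatment. The block is documented for that one mutant, so test yours directly.

1. Grow vps23Δ alongside vps37Δ as the positive control. Wild type cannot fill that role because it sends Fur4 to the vacuole.
2. Give galactose for about 90 minutes and glucose for 20. This repression is how you restrict the experiment to old protein.
3. Measure radiolabeled uracil uptake, then withhold carbon for about an hour, until the rims vanish.
4. Refeed half of each culture with glucose and half with glucose plus 0.1 mg/ml cycloheximide.
5. At roughly 3, 10, 30 and 60 minutes, take images and calculate 100 × uptake / pre-starvation uptake.

If vps23Δ recovers with glucose alone, it can recycle and the drug concealed this. If it stays dark at the surface while untreated vps37Δ recovers, your proposal gains support. Avoid concluding that recycling needs a newly made protein, as the mechanism of the block is unknown.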